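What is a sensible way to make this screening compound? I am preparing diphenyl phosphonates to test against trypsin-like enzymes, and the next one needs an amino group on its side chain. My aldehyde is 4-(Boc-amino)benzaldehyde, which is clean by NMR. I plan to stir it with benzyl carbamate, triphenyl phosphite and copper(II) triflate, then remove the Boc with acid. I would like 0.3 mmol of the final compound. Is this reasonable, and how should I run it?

Yes, go ahead with the Boc aldehyde you have.

Boc causes serious trouble in this condensation when the side chain is a flexible, lysine-like one. Mono-Boc 5-aminopentanal closes into a ring, and the doubly protected version yields 5% or less, possibly through loss of one Boc to the Lewis acid. That substrate is better replaced by 5-azidopentanal. Your nitrogen, however, is an aniline held para to the aldehyde on a rigid ring, so it cannot reach the carbonyl. Changing the mask would add work and an azide hazard for no clear benefit.

1. Combine the aldehyde, benzyl carbamate and triphenyl phosphite in roughly equimolar amounts in dry dichloromethane. Add catalytic copper(II) triflate, which suits this phosphite.
2. Stir at room temperature for about 16 hours, following the reaction by TLC or phosphorus NMR.
3. Wash with water, dry and concentrate the organic layer, and purify by chromatography or crystallisation. Avoid strong base, which attacks the phenyl esters.
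4. Treat the product with trifluoroacetic acid in dichloromethane at room temperature until the Boc is gone, then evaporate promptly. The benzyl carbamate normally survives this brief treatment.
5. Confirm by NMR and mass spectrometry that the tert-butyl group has disappeared and both phenyl esters remain.

Expect roughly 30–50% from the condensation with a Boc aniline. That range comes from few examples, so run a small batch through both reactions. Then divide 0.3 mmol by the product of the two fractional yields. The condensation alone implies about 0.6–1.0 mmol of aldehyde, and you will need more to cover deprotection losses.

If you later use a substituted phosphite, reconsider the catalyst and solvent. When you test the compound, record progress curves and perform a jump dilution before describing it as irreversible.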